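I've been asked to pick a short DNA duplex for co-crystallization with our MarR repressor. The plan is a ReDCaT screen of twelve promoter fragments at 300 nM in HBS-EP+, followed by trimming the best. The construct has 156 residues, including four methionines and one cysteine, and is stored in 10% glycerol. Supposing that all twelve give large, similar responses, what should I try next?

My reflex would be to make binding harder. But I'd be ranking DNA by the weight it collects, using a protein able to bond covalently to its neighbors. If the injected particles have grown, large signals may say more about them than about the sequences. Harsher conditions would leave those bonds intact.

With no reductant in HBS-EP+, my cysteine could tie dimers together. I might then send a fragment with no operator into months of crystal trials. Diluting could also cost me the real signal: if the KD were around 300 nM, dropping to 50 nM would fill only about a seventh of the sites.

So oxidation gets tested first. One cysteine per monomer can leave an oxidized MarR repressor responding heavily to every fragment, probably as disulfide-linked multimers, with its preference apparent only once reduced. I don't know how common that is.

I would pre-reduce the protein and rerun with fresh 1 mM DTT in the running and dilution buffers, keeping 300 nM and the same salt. If oxidation is responsible, only a few fragments should remain positive, and I can trim those. If nothing changes, I'll investigate electrostatic binding, aggregation and surface binding, trying salt or competitor then. Since nothing has been run yet, I'll put the DTT into the very first screen.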